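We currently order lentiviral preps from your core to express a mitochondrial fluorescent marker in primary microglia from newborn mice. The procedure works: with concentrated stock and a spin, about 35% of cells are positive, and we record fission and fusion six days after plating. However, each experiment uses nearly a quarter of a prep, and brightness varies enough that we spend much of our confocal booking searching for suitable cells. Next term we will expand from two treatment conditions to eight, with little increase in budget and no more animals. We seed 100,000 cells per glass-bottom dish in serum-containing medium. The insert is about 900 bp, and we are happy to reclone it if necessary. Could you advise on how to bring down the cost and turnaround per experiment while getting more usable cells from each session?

I would first try replacing the virus with a mitochondrial dye. Fission and fusion can be scored without a genetic marker, and a dye labels nearly every cell fairly evenly, cutting both cost and searching. You could also image one or two days after plating.

Start with MitoTracker Green at 50 to 100 nM for 20 to 30 minutes, then wash and image in phenol red-free medium. PKmito Red or Deep Red costs more but is gentler for longer recordings. Loading depends on membrane potential, particularly with PKmito, so check labeling under any treatment that depolarizes mitochondria, including inflammatory stimuli.

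If treatments disrupt dye labeling or you need to follow cells for days, reclone into a single-stranded AAV with a CBh promoter and the catalogue capsid AAV-DJ. In cultured neonatal mouse microglia, it can give even, low-level expression within two days, reducing both waiting and searching. At 50,000 genomes per cell, 100,000 cells need only 5 µL of a 10^12 genomes/mL stock. Results vary between labs, so first pilot a ready-made GFP vector at that dose and threefold either side. Check the fraction labeled, brightness, and Il1b and Nos2 against untreated cells.

Also move to eight-well glass-bottom chambers at 20,000 to 30,000 cells per well. All eight conditions then need about as many cells as two current dishes. Eighteen-well slides at around 10,000 per well allow duplicates. Save positions from a quick, low-power tile scan, and record every three to five seconds for five minutes. Three fields per condition takes about two hours, so stagger staining and treatment to match.

Before switching, split one harvest between the new label and your current virus, and compare event rates at the same culture age in controls and your strongest treatment. Include an earlier well with the new label, since culture age can shift the baseline. If control mitochondria fragment during recording, reduce the light and dye.

Keep lentivirus as the fallback. Smaller wells at the same MOI cut virus per condition about fourfold, so eight conditions would cost roughly what two do now. Use single-use aliquots, and check that the chambers tolerate your spin.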